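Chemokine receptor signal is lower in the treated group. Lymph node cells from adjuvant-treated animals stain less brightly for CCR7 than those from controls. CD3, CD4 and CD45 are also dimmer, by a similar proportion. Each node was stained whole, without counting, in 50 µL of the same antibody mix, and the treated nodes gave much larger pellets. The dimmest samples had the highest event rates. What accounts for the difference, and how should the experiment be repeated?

The antibody was almost certainly limiting. Adjuvant enlarged the nodes, so the same amount was shared among many more cells. That explains why unrelated markers fell together and the most concentrated samples were dimmest. These data cannot show whether CCR7 itself changed, and normalising to CD45 won't reliably rescue them.

To repeat it:

1. Count each suspension and stain equal numbers, say 1 million viable cells in 100 µL.
2. Titrate the antibodies at that cell number on treated node cells, choosing concentrations on the plateau.
3. Block Fc receptors, then stain CCR7 cold if the signal permits, since warming allows receptor recycling. Mouse clone 4B12 may need 30 minutes at 37°C. Add the other antibodies and a viability dye in the cold.
4. Acquire the groups interleaved, at similar event rates, with a CCR7 fluorescence-minus-one control.
5. Compare median CCR7 within naive and activated subsets, using CD44 and CD62L, because adjuvant changes their proportions.

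For quick confirmation, stain 0.5, 2 and 10 million cells from one treated node in the original mix. Brightness should fall as cell number rises. Dilute and rerun the densest tube too, since recovery would point to an acquisition problem.

If a difference persists, stain congenically marked control cells and treated cells in the same tube, so both see identical antibody. If only CCR7 stays dim, bound CCL19 may be blocking 4B12. This may not hold everywhere, so check by staining both groups with and without a brief, ice-cold acid wash to strip ligand. Treated cells rising to match washed controls suggests masking. Keep the total node counts, as they are a useful result themselves.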